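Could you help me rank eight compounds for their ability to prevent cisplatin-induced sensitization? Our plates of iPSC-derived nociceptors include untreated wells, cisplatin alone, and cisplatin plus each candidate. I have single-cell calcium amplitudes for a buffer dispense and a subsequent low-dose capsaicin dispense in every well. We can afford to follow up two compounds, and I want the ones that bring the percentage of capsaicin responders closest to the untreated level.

Your ranking depends on how responders are called. Cisplatin may make cells react to dispensing, which inflates buffer-derived thresholds and hides capsaicin responses, so a useless compound could look protective.

First, set one boundary above pooled untreated buffer noise and below convincing capsaicin signals. Next, give each well a threshold equal to its buffer mean plus three SDs, lowering it to the boundary whenever it is higher. Rank compounds using the resulting capsaicin percentages. Beside each, list the percentage of cells whose buffer amplitude crosses the boundary, which reveals any remaining mechanical sensitivity.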